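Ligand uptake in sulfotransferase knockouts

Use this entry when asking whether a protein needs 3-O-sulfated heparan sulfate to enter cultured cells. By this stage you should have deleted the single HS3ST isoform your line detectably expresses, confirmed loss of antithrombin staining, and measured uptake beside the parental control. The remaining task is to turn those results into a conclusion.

1. Assume that 3-O-sulfate remains until measured. Antithrombin binds selected motifs, and products can be present when transcripts are undetectable. Well over half may persist, though the supporting evidence is narrow.
2. Treat roughly four million cells of each genotype with protease, add a carbon-13 recovery standard to track losses, purify by anion exchange, and desalt.
3. Add several carbon-13 3-O-sulfated oligosaccharide standards, digest with heparin lyases I and II, and add labeled disaccharides. Several motifs are needed because one can vanish while others hold steady.
4. Label with 2-aminoacridone and acquire disaccharides and tetrasaccharides by LC-MS/MS, since many relevant sites survive as the larger fragments.
5. Multiply each native-to-standard peak ratio by the spiked amount. Compare individual species and totals, and inspect recovery and N-, 2-O- and 6-O-sulfation, which could confound the comparison.
6. Name only the lost structures in your conclusion, because normal uptake says nothing about retained or unmeasured ones. If you skipped mass spectrometry, restrict the claim to the deleted enzyme's products.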